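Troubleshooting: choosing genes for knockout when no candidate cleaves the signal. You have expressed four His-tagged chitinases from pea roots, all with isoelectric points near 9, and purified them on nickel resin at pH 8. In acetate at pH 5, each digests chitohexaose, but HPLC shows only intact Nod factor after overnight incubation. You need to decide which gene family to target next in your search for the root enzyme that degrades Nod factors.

This pattern arises either when enzymes cannot accept Nod factors or when routine purification and acidic assay conceal that ability. Chitohexaose digestion occurs in both cases, so retest before dropping these genes.

1. Lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. At the same pH, wash with 20 mM imidazole and elute with 600 mM.
2. Immediately add an equal volume of glycerol and adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0.
3. Skip dialysis. Dilute the fresh enzyme strongly, to 0.25 µg/mL, in 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO, 10 µg/mL BSA and 60 µM Nod factor.
4. Incubate for 12 hours at 37 °C beside an empty-vector preparation. Analyse butanol extracts on C18 and confirm products by mass spectrometry.

Change extraction, handling and assay together, since the decisive factor is unknown. Support comes from only one enzyme, so if results stay negative, compare pH 5, 6 and 7. Prioritise any candidate that cleaves, then test whether its knockout roots degrade less Nod factor.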